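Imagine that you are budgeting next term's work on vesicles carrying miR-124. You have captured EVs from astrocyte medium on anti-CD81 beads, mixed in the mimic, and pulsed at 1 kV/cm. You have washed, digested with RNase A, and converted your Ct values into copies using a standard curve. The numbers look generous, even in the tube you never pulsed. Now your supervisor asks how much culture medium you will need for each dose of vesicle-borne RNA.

Before you divide dose by yield, ask where those copies are. Antibody beads adsorb mimic, and some of it withstands both washing and RNase. You have measured loaded RNA plus background, L + B, so you would budget too little medium. Your pulsed-to-unpulsed ratio, (L + B)/B, also sinks toward one. Extra enzyme barely helps, and extra washes cost you vesicles.

So occupy the surface first. Give the EV-beads five minutes at room temperature with poly(A) RNA at 25 µg/mL, leave it there, and only then add mimic. You should see the unpulsed signal drop.

Now you can judge the field. Try 3 kV/cm beside 1 and zero, because the customary setting may underload. Base your estimate on the reference-normalised excess over an identically blocked, unpulsed sample, and verify that detergent plus nuclease destroys that excess.

Remember that blocking cleans up your measurement without increasing uptake. These conditions come from a single experimental system, and nobody should assume elution or functional delivery. Test both before you commit the budget.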